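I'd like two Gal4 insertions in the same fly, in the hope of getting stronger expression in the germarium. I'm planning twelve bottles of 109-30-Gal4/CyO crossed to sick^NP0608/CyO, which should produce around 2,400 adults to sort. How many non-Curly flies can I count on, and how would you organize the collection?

Count on about zero, although the usual one-third rule predicts 800. The 109-30 insertion is itself in *sickie* (*sick*), and it fails to complement the lethal NP0608 allele. The report of this is brief, so some survivors are possible, and scoring wings in a small cross would let you check. If you choose a different partner, identify the host genes of both insertions and test that pair's survival on a small scale before expanding. Cancel the twelve bottles, and cross each driver separately to a reporter to see whether either is strong enough alone.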